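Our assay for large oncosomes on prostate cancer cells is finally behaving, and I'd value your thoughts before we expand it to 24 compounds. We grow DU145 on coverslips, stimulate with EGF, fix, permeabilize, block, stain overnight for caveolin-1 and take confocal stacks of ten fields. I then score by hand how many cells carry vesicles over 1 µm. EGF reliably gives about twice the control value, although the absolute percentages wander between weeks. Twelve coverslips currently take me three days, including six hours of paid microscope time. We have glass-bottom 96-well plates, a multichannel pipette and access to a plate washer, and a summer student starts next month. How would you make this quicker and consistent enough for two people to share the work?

I'd move to the 96-well plates and drop the immunostaining for screening. You score vesicles by size, so a membrane dye should suffice, and permeabilization and washing can remove large vesicles even after fixation, possibly explaining your drift. Skip the plate washer for the same reason.

Seed about 8,000 cells per well in the inner 60 wells, keeping your established EGF conditions. At the endpoint, add calcein AM (about 1 µM), CellMask Deep Red and Hoechst for 15 to 20 minutes and image live by confocal. If timing is awkward, use fluorescent wheat germ agglutinin and fix by gently adding an equal volume of warm 8% PFA.

First compare this with your coverslip method in two or three runs to confirm the twofold response. Then put 12 compounds in triplicate on each of two plates, with six unstimulated and six EGF-plus-vehicle wells apiece. Normalize within plates and repeat on three days.

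Automate acquisition with autofocus, a 40x objective, preset positions and three to five planes, aiming for 200 cells per well. A high-content imager is better still, if available. Score with CellProfiler, or blinded by hand if segmentation struggles, and use nuclear counts to flag toxicity.

Give the student an example gallery and have both of you score the same 20 fields before splitting plates. Save caveolin-1 staining for confirming hits, and treat stained counts as lower bounds. If transmitted-light counts fall between fixation and the end of staining, try permeabilizing with 0.0015% SDS plus 0.0006% Triton X-100 in PBS for 8 minutes at room temperature, with one gentle wash and no detergent afterward. This is a macrophage recipe, so check retention and caveolin-1 signal in DU145.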